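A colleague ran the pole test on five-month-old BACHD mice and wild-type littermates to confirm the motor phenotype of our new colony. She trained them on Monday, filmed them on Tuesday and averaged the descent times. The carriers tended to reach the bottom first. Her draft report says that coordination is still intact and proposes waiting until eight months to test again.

The conclusion does not follow, because quick descent may be the phenotype itself. BACHD mice can outpace wild-types from 2 to 12 months, as can young N171-82Q mice, while performing poorly on the rotarod. Before waiting, she should count slides and falls in the footage, compare controlled descents separately, and report exclusions by genotype. Shorter times with more errors would point toward impairment. The direction varies with model, age and task, and reports from different laboratories conflict, so she should check her reading against rotarod performance in this colony.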